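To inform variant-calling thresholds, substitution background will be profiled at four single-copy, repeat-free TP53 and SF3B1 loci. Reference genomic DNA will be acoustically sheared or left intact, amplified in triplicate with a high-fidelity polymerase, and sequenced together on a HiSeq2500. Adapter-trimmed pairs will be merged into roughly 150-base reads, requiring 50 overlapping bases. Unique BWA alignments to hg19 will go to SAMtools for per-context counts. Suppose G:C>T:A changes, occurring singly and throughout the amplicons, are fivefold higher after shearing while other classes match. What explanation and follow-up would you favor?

Let's start where the two arms differ, which is shearing before PCR. Acoustic cavitation generates reactive oxygen species, and guanine is the most easily oxidized base. The resulting 8-oxoguanine can pair with adenine, so even a high-fidelity polymerase can turn it into a G:C>T:A change. Once that change is copied, both reads of a pair agree on it, and merging cannot remove it.

Could the aligner be giving us this pattern? Mapping choices matter around repeats, indels, read ends and clusters of mismatches. Here we have roughly 150-base reads from single-copy, repeat-free loci, with isolated substitutions throughout, and a single mismatch barely affects their placement. To explain the result, BWA would have to favor one substitution class fivefold in just one arm, although both share the same sequences and pipeline. Another aligner might nudge the absolute rates, but we have no reason to expect it to erase this contrast.

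We might also wonder about polymerase or sequencer errors. They contribute to the baseline, but we used the same enzyme and sequenced everything together, and the other classes match. They offer no plausible route to a selective fivefold rise.

So we favor oxidative guanine damage during shearing. To test that, we split sheared and intact DNA, treat half of each with Fpg before PCR, and mock-treat the rest. Fpg removes 8-oxoguanine and breaks the damaged strand, so the sheared rate should fall toward the intact rate, which should change much less. We can then try gentler shearing in buffered Tris-EDTA, or omit shearing if the amplicon assay doesn't need it. Finally, we set thresholds by substitution class and context using reference DNA prepared exactly like the real samples. If shearing stays, G:C>T:A needs its own higher threshold, because the intact background would let false low-frequency calls through.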